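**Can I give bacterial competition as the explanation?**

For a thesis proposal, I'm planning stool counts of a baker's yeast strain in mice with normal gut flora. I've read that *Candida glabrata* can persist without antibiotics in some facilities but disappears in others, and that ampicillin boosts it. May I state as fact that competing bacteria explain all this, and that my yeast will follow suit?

No. You can say that one gavage of *C. glabrata* can give three weeks of carriage in untreated mice, near 10³ CFU/g in the cecum, and that other labs see clearance within days to two weeks. The cause of that disagreement is unknown. Local bacteria could contribute, but so could dose, diet or detection limits, and the facilities and methods aren't directly comparable.

You can also state plainly that ampicillin increases its carriage. Removal of competitors is a possible explanation, but other effects of the drug could play a part.

For baker's yeast, all this is grounds for checking in your own animals before adding antibiotics that would disrupt their flora. Dose a few cages on plain water with a confirmed viable inoculum, keeping saline controls apart. Plate undiluted stool homogenates up to day 21, followed by ceca, because low carriage may give only a few colonies. Be ready for real clearance.

I would write: "Because *C. glabrata* carriage in untreated mice varies between laboratories for unknown reasons, we will first determine whether our yeast persists under local conditions."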